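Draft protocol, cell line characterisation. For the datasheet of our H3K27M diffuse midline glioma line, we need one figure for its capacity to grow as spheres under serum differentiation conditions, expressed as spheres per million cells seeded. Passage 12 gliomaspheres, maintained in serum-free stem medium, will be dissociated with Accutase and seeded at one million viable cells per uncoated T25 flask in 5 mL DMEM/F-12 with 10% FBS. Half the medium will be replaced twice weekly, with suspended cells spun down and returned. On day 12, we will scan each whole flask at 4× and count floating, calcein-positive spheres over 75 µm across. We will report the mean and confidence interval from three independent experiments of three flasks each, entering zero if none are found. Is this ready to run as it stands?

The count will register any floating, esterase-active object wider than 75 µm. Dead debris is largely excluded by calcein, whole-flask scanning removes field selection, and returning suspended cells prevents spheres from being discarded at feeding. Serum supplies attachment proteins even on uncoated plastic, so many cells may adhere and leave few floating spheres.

The figure may then rest on a small resistant minority, which needs time to reach the size threshold. Assuming cells 12 to 15 µm across, a 75 µm sphere holds roughly a hundred, or about seven doublings from one founder. Twelve days permits that only if doubling takes less than about two days and starts at once. Neither condition has been tested in a medium chosen to drive differentiation, so the endpoint could be too early.

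The arithmetic cannot establish an actual delay. That comes from limited experimental evidence in H3K27M cultures, in which serum can cause attachment and two to three weeks of cell loss before floating spheres reappear. A line capable of this would probably score at or near zero on day 12.

The protocol should therefore not run as it stands. The flasks should be maintained without passaging for five weeks, with suspended cells returned as planned, and the figure reported as spheres per million seeded at day 35. Weekly scans will reveal whether this particular line recovers, since not all do, and whether the counted objects enlarge over time as growing spheres should. Because aggregation remains possible at this density, the datasheet should state the seeding conditions and avoid calling the figure a clonal frequency.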